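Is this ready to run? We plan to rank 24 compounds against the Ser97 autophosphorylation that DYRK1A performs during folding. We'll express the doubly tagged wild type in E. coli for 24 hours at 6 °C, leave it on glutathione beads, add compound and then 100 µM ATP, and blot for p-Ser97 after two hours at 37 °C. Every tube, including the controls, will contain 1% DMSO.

Best answer: People usually query the solvent first, but yours is matched throughout, so it won't distort the ranking.

What would stop me is that you are pausing a sequence of events in order to restart one of its later steps. A treatment that slows the whole sequence may also hold back something that the later step needs. The material then looks ideally unreacted, yet cannot react when asked.

Here the pause comes from the cold. Ser97 phosphorylation appears to need earlier tyrosine phosphorylation in the activation loop, which cold may suppress too. That explanation is tentative, but the outcome is known: cold-expressed wild type gains no p-Ser97 with ATP, even though its band shifts. Your vehicle lanes would be as faint as your inhibitor lanes, and all 24 compounds would go unranked.

Keep the 6 °C expression, but change the construct to Y319E, which mimics the earlier phosphorylation. Y319D also works. Leave Tyr321 alone, since acidic replacements there aggregate. Induce from a cold-shock vector with 1 mM IPTG, purify cold, and use no phosphatase. Before spending any compound, incubate wild type and mutant with and without ATP. Both should phosphorylate a peptide substrate similarly, but only the mutant should gain p-Ser97. Once you see that gain, run the screen on the mutant.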